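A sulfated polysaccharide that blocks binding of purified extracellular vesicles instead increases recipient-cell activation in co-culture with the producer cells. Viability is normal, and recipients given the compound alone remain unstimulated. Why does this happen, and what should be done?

Most likely the compound is releasing vesicles from the producer cells. Many vesicles stay attached to the cell surface or matrix, partly through heparan sulfate, and a soluble sulfated polysaccharide can displace them. With purified vesicles you see only inhibition of binding, whereas in co-culture the extra supply can outweigh a partial block.

It could also be making producers secrete more stimulus, or mobilising and stabilising a heparin-binding cytokine. Neither would show up in recipients given the compound alone. A less certain possibility is that vesicles embedded in surface matrix escape competition, while the long, charged chains bridge that matrix to recipients.

To separate these, treat producers alone for 30 to 60 minutes, then collect the medium and wash the cells. Test both on recipients, comparing against medium from untreated producers with compound added after collection.

- If activity appears quickly and pellets with vesicles, release is likely. Keep the 2,000 and 10,000 g pellets, since clusters sediment early. Washing stripped producers before co-culture should reduce the enhancement.
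- If activity remains after vesicle depletion, neutralise candidate cytokines.
- If it only builds over hours, suspect increased secretion and avoid exposing the producers.
- If adding compound after collection works equally well, it is potentiating something already released.
- If the medium transfers no extra activity, check for bridging by counting contacts between producers and recipients with and without compound.

For the repeat, run a broad dose range, since release and blockade may need different concentrations. If you simply need to test attachment, remove heparan sulfate from recipients alone, using heparinase for short assays or EXT1 knockout for longer ones.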